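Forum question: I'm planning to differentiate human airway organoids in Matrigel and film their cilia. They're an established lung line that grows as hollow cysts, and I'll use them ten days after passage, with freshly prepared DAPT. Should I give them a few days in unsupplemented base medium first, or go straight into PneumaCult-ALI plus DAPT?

Best answer: Degraded inhibitor is what people usually fret about, but yours will be fresh.

The real issue with any immediate changeover is whether the tissue already has the shape that maturation requires. Projections aimed into a filled interior probably have no room to form.

That is the reason for the extra step with swab-derived nasal organoids. They often remain solid and then barely beat, and four days in Advanced DMEM/F-12 without growth factors can open them up beforehand. It hasn't worked out alike in every lab, so nasal users should test it for themselves.

You, though, are starting with hollow lung cysts. The space that the pretreatment would create is already there, and these are the cultures for which the direct switch works. Go straight into complete PneumaCult-ALI with DAPT, feed on your normal lung schedule, and film along the luminal edge once they mature.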